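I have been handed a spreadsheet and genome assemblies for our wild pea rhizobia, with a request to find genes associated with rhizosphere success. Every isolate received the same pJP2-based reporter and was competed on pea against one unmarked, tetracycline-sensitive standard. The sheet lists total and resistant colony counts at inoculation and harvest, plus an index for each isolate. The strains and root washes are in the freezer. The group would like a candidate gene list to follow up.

My gene list can only be as good as that index, which assumes that every isolate stayed resistant. Nothing selected for the plasmid on those roots, and RK2 par genes fail to hold it in some wild backgrounds. It could be around a quarter of isolates, although the evidence is thin and I need to check ours. Otherwise I might map plasmid maintenance and call it root colonisation.

How large could the error be? The standard was counted by difference, so it gains every cell that sheds the reporter. At retention r, a true tie reads as r/(2−r). Half retention gives one third, enough to scramble the ranking.

First, I will grow every marked isolate separately for about 20 unselected generations, plate without drug and patch at least 100 colonies onto tetracycline. One reference strain cannot vouch for the rest.

Second, I will put each alone on pea and repeat the patching at the original harvest time. That gives the r I actually need. I will also note nodules that stain incompletely or not at all.

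Third, for isolates showing loss, I will recover sensitive colonies from the mixed washes and identify them by PCR, designing strain-specific primers from the assemblies. More patching would not identify them, and parent competitions would mix up loss and cost.

Fourth, where typing fails, I will divide resistant counts by the plant r before subtracting from totals, and flag these values as approximate. The new phenotype is [p/(1−p)]/[p₀/(1−p₀)], using corrected final and initial shares. The worst cases get rerun with chromosomal markers validated against their parents.

Fifth, I will compare nodule occupancy, leaving unstained nodules unassigned until typed. Good occupancy with poor counts would suggest loss without proving it.

Isolates with essentially full retention on plants keep their scores, however low. Then I can start the association analysis.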